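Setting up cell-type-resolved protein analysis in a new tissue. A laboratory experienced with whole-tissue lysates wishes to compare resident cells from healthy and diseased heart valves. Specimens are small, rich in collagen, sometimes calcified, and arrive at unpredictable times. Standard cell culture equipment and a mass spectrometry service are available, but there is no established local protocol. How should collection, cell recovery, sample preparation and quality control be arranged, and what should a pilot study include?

I'd sort freshly dissociated cells without culturing them, since plastic activates valve interstitial cells. Keep cold collection medium ready, record ischemia time, and freeze and fix a piece of every specimen.

Release endothelium with about ten minutes of collagenase II (1 to 2 mg/mL, 37°C) and gentle swabbing. Trim calcium, mince and digest for another one to three hours, matching times between groups. Sort using viability dye, CD31 and CD45, wash in protein-free PBS and freeze. Process equal numbers, around 10,000 cells, by SP3 and DIA in randomized batches with blanks and pooled controls.

Pilot three valves per group, testing two digestion times and an overnight cold hold. Because living cells change their proteins during digestion, also try fixing one portion first (0.1% paraformaldehyde, two hours, 4°C). This cartilage method is unproven in valves, so check marker staining and gate fixed cells on DNA instead of viability. Assess yield, purity, reproducibility and agreement with frozen tissue. If calcified valves yield poorly, switch both groups to laser microdissection.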